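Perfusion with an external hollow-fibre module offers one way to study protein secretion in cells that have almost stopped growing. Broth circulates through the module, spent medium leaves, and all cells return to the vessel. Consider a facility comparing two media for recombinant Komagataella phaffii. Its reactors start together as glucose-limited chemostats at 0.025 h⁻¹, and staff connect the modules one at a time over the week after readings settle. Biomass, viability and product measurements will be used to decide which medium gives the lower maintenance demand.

Give every reactor the same, limited time in chemostat mode by fixing its connection date first and counting back to inoculation. Volume changes equal dilution rate times hours, so a target of about seven means 280 hours here, in addition to the initial batch phase. Set an upper limit as well as a lower one, and confirm steady state before connection. If modules must be connected on different days, stagger the inoculations equally.

Starting everything together seems to give better control, but it leaves the last culture a week longer under slow growth. In this yeast, such a delay can nearly double maintenance after retention begins and reduce viability and biomass yield. Neither complete medium washout nor a small number of extra generations ensures that cells will adapt alike when glucose becomes scarcer. An external loop imposes the same dwindling supply per cell as an internal filter, so connection order can be mistaken for an effect of the medium.

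Where durations already differ, analyze the runs separately and compare media only at matching durations.

Next, estimate maintenance, mS, from each accumulation curve using qS = μ/YXS + mS + qP/YPS. The rates qS and qP are glucose uptake and production per viable biomass, μ is growth rate, and YXS and YPS are maximum biomass and product yields. Include the loop in the culture volume. Follow viability throughout and allow for death, since the module also returns dead cells.

Then check each curve against slow-chemostat data for the strain. Regress product-corrected uptake on growth rate in moving windows of three dilution rates and adopt the parameters where they stabilize. With little death or production, viable biomass tends toward D × CS/mS, where D is perfusion rate and CS is feed glucose. A low plateau calls for checks of chemostat duration, fibre integrity and feed.

The duration effect rests on limited evidence, and no safe cutoff is known. A facility can establish its own window with replicated runs at two or more durations.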